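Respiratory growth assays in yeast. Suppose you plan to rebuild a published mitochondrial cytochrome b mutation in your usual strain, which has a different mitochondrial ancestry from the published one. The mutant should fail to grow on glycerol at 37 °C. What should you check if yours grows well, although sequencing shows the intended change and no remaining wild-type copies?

Compare the entire mitochondrial coding sequence of your strain with the original's. A harmless variant in another gene can erase a mutant phenotype. In flies, CoI T300I is heat-lethal with leucine at CoIII 109, yet healthy with proline. My own guess is that proline preserves a lipid-binding pocket. Your yeast may have a comparable partner, which checking the target site would miss. If the sequences differ, try rebuilding in the original mitochondrial lineage, or its nearest match. Plate the new mutant beside the published one, and adopt it only if it shows the growth defect.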